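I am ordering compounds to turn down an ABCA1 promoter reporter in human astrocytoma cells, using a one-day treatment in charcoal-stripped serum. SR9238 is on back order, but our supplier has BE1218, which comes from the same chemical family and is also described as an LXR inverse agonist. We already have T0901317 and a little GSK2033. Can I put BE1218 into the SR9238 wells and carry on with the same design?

Closely related LXR ligands can move one promoter in opposite directions, whatever their published labels. BE1218 can partially activate the astrocytoma ABCA1 reporter, while SR9238 and GSK2033 suppress it, so your swap could reverse the treatment. This rests on limited, conflicting evidence, so check it first. Titrate BE1218 and GSK2033 in your cells and medium beside vehicle and T0901317. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and fill those wells only with a compound that is clearly negative at your dose. SRC1 coactivator recruitment to LXRβ would support classing BE1218 as an inducer.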